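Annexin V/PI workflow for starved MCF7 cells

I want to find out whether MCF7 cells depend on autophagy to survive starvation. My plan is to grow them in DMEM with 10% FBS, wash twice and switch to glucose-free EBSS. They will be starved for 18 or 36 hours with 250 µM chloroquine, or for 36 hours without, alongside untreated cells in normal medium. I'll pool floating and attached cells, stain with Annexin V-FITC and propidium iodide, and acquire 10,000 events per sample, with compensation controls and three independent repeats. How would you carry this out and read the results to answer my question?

I first notice the dose, because 250 µM chloroquine is roughly five to ten times what usually blocks autophagy. As a weak base, it concentrates hundreds-fold or more in lysosomes, reaching tens of millimolar or higher. Inhibition takes a few hours, leaving most of the 36 hours for lysosomal swelling and rupture. I would expect substantial killing even in fed cells, and no planned group measures that.

I also wonder whether death will saturate. If starvation without glucose, amino acids or serum killed, say, 70% by 36 hours, little room would remain for a drug effect, and the 18-hour sample has no matched comparator.

As planned, I expect more death with chloroquine, but I couldn't attribute it to autophagy. I would run fed and starved cells, each with and without chloroquine, at 8, 18 and 36 hours, using the lowest dose that maximises LC3-II accumulation, probably 20–50 µM. I would detach gently, pool floaters, stain in calcium-containing buffer and count absolute double-negative survivors, since disintegrated cells escape the percentages. I would infer dependence if chloroquine reduces survival proportionally more during starvation than in fed cells, and ATG5 or ATG7 depletion does the same.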